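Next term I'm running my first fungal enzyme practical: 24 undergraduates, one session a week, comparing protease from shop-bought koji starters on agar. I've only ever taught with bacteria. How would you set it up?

I'd run it over two sessions on skim milk agar, with twelve pairs each comparing three starters. Students inoculate in week one and measure clearing in week two. Koji can grow over its halo as it forms, so incubate at 28 to 30 °C for three days, then bag the plates and hold them at 4 °C until the class. The cold stops the colony while enzyme already secreted keeps diffusing and digesting, letting the halo emerge. Move all plates together, since halo size depends on time in the fridge too.

For each litre, autoclave 15 g agar in 800 ml water, cool to 55 °C and add 200 ml of 10% skim milk, autoclaved separately for 10 minutes at 115 °C. Three litres gives each pair duplicates and an uninoculated control, with spares.

The main difference from bacteria is that dry spores drift everywhere. Prepare suspensions yourself, ideally in a safety cabinet, using about 0.1 g starter in 10 ml sterile 0.05% Tween 80. Students spot 5 µl centrally and let it soak in before moving the plate. Keep grown plates taped shut, autoclave them afterwards, and ask beforehand about asthma, mould allergy or immune suppression.

Have students measure colony and halo diameters against a dark background and pool their ratios. Rims may still be narrow, so choose sake, miso and soy sauce starters for the best chance of differences.

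Do a trial a fortnight ahead to settle the timing, and keep photographs as a backup. If four cold days leave too little to measure, allow a week or more and read in week three, or add 0.1% Triton X-100 to the agar to restrict the colonies.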